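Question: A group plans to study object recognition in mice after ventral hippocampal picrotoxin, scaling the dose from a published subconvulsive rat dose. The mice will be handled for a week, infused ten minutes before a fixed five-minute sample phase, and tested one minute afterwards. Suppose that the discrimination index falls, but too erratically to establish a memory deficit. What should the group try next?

Model answer: The dose has been assumed tolerable by extrapolation. Near a threshold for adverse effects, some individuals cross it and others don't, which can both lower and scatter a score that depends on willing participation. The erratic mice might therefore be those with seizure activity or little contact with the objects. Raising the dose could worsen this, while adding mice could make an artefact significant.

In rats, the supposedly subconvulsive 150 ng per side can cause seizure-related signs in most animals and depress sampling without aversive stress, as can 100 ng. Results differ across laboratories, and for mice this is only a suspicion to be tested.

The group should first rescore its videos for shakes, facial twitching, wild running, clonic movements and postural loss, compare sampling with vehicle, and see whether low indices track either. Next it should pilot lower doses, observing from the moment of infusion, with electrophysiology if nonconvulsive seizures must be excluded. Counterbalanced muscimol would test hippocampal involvement, since dorsal inactivation can impair rats at this same delay. The study should be enlarged only at a dose that leaves sampling intact and produces no signs.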